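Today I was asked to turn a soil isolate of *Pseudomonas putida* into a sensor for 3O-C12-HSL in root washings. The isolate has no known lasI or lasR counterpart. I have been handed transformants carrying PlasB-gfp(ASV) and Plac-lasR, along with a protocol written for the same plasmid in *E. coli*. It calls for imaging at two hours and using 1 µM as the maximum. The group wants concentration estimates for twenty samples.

My first concern is where LasR will come from. In *P. aeruginosa*, this cassette can give no detectable activity, and I would use a ΔlasI host with chromosomal lasR until complementation was shown. Here I have no native copy to fall back on. Lac promoters do work in some pseudomonads, and the evidence is mixed, so I need to test this pairing.

I will compare solvent with 1 µM signal for six hours, including a known responsive sensor. If my isolate stays dark, even at higher doses, I will express lasR from a promoter validated in it and retest.

I cannot borrow the two-hour endpoint either. GFP(ASV) can have a half-life around six hours in *P. aeruginosa*, making it slow to level off and slower to clear. I will measure decay here in buffer lacking nutrients and signal, and follow induction for at least six hours.

Lastly, 1 µM might not be the maximum. I will run logarithmic standards from 1 nM to at least 10 µM, confirm that they level off, and add points near the midpoint before reading any washings.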